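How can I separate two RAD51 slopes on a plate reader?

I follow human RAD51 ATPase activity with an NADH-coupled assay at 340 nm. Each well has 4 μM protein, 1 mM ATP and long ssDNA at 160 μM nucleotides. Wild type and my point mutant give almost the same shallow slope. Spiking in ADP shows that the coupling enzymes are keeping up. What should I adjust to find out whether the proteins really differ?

Most people would add more DNA to strengthen the signal. However, RAD51 hydrolysis drops beyond an optimal DNA level, and wild type can sink to the rate of a mutant nearly twofold slower. Cut yours to 12 μM nucleotides, or three per protomer. Then give each protein a row containing 0, 4, 8, 12, 16, 24, 40 and 120 μM, since your coupling buffer could move the optimum. Compare the maxima. A lower maximum in the same column argues against poor binding, while one requiring more DNA suggests a binding or assembly problem.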